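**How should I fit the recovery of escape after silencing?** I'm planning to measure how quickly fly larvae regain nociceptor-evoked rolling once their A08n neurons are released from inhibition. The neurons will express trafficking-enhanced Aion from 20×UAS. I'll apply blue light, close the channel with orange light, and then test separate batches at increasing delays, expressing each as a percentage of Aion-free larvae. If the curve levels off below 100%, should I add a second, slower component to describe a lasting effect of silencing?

**Best answer:** Your curve has no point from before the blue light. Larvae with that much enhanced Aion in A08n already have impaired nociceptive behaviour before activation, so a low plateau could simply be where they started. This comes from just one behavioural assay, but it could give you a spurious slow component. Use 5×UAS, which suffices for silencing with light. Record pre-activation rolling in those larvae and in identically reared ones lacking only Aion. Then fit recovery towards the 5×UAS larvae's own measured baseline.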